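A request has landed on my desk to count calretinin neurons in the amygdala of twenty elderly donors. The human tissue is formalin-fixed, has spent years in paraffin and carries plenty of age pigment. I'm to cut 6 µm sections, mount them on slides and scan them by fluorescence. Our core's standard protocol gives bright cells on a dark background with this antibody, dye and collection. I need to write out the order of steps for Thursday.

The natural choice is the core's routine, with antibodies first and copper sulfate afterward to dim the pigment. When does that go wrong? It suppresses the signal in thick archival human blocks prepared for solvent clearing. There I'd put copper first and, since labs' results differ, check the order on spare tissue. But these are 6 µm sections, and the protocol already works on this very material with these reagents. I have no reason to rearrange it. On Thursday I'll stain, apply copper, rinse, mount and scan as usual.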